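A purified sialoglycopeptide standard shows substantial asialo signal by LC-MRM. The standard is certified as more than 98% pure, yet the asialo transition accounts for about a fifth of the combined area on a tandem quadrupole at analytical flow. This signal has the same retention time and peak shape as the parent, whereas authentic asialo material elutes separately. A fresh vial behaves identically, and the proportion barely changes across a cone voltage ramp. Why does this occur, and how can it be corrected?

The asialo signal almost certainly arises after the column, since genuine contaminant would elute separately. There are two likely causes.

1. Sialic acid is probably lost during spraying and drying, which a cone ramp does not test. Lower desolvation temperature, desolvation gas flow and, less importantly, capillary voltage in a small factorial design, since they can interact. Choose settings that minimize asialo/(asialo + parent) area at the parent's retention time while keeping adequate parent signal. Sources differ, so screen source offset or transfer voltages too. If the ratio stays flat, set these and the cone for sensitivity.

2. The parent may register in the asialo channel through crosstalk or precursor overlap, particularly with shared oxonium products. Acquire the asialo transition alone as a quick test before retuning. If the signal vanishes, lengthen the interchannel delay. For overlap, tighten Q1 resolution or change charge state.

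If some persists, integrate asialo material only at its own retention time and calibrate each form against its own standard. Unequal responses mean that 20% area need not represent 20% conversion.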